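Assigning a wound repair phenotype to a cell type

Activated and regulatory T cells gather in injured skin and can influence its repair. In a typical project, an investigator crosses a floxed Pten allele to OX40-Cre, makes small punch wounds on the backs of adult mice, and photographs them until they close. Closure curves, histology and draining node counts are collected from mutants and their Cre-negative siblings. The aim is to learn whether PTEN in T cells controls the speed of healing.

The OX40-Cre knock-in recombines widely in epidermis and hair follicles before any injury. These are the tissues that resurface a wound, so a bred mutant must be regarded as a combined keratinocyte and T cell knockout. Sibling controls lack both deletions and cannot tell them apart.

The remedy is to place mutant immune cells beneath genetically normal skin. Irradiated, congenically marked, Cre-negative recipients are given marrow from Cre-positive donors with either floxed or wild-type Pten. They are wounded eight to twelve weeks later, once chimerism is confirmed. In the reciprocal arm, mutant and control recipients receive wild-type marrow. Altered closure that follows the graft implicates blood-derived cells, and purified T cell transfer narrows this further. Altered closure that follows the recipient points to skin.

Because epidermal deletion has been documented for only one floxed gene, Pten deletion should be measured in sorted keratinocytes. Their contribution also affects routine genotyping: a strong deleted band from tail tissue need not be inherited, and sorted B cells provide the check.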